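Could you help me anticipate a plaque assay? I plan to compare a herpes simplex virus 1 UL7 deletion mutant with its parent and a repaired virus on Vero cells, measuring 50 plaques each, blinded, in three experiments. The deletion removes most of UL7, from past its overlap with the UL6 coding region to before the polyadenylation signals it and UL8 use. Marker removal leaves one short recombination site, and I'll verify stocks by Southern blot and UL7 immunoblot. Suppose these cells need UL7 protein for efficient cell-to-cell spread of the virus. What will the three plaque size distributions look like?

I start with the deleted DNA and ask what else goes missing with it. UL6 encodes the essential portal protein and UL8 an essential replication protein, so damaging either could shrink plaques independently of UL7. Here the UL6 coding region and the polyadenylation signals are preserved, and the marker is removed. A shorter untranslated region and one small recombination site might alter expression slightly, but I see no reason to expect the substantial loss needed to change the comparison. The retained start of UL7 could yield a short peptide, but that is unlikely to do the job of the whole protein.

Next I follow the virus into the monolayer. Each plaque starts from one infected cell and grows through successive rounds of infection. With the usual methylcellulose or neutralizing antibody overlay, released virus contributes little at a distance, so size mainly reflects local spread. If the mutant spreads poorly, each round adds fewer cells. Any reduction in virus yield would push in the same direction.

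Finally I consider which plaques get measured. The smallest mutant foci could be overlooked with a general cell stain, which would understate the difference. Erasing it would require missing nearly all typical mutant plaques, which is unlikely under a microscope, and immunostaining would make them easy to find.

I therefore expect the mutant distribution to be shifted clearly toward smaller plaques, while the parent and repaired virus have larger plaques with nearly superimposable distributions. Each will have some spread, and the largest mutant plaques may overlap the smallest parental ones. The premise does not fix the size of the shift, but if diameter were halved, area would fall to about a quarter. Recovery of normal size in the repaired virus would tie the defect to the UL7 locus.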